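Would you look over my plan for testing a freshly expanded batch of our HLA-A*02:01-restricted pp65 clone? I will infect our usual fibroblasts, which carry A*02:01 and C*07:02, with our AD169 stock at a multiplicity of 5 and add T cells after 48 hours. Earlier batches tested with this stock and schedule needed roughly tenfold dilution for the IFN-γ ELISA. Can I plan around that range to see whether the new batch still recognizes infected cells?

Yes, your earlier range is a sensible guide. Such expectations can fail when they are carried from AD169 to a clinical-like strain such as TB40-BAC4. There, A*02:01-restricted pp65 cells first added at 48 hours can read at background, despite IFN-γ pretreatment and the absence of US2, US3 and US6. The probable reason is that US11 can suppress a smaller pp65 supply. You are staying with the same AD169 stock, with its abundant pp65, so go ahead as usual.

1. Keep the fibroblasts, multiplicity, cell numbers and schedule unchanged. A*02:01 is sensitive to immunoevasins and AD169 recognition declines as infection proceeds, so consistent timing matters when comparing batches.
2. Set up replicate wells of uninfected, peptide-loaded and infected targets from the same line. Include an earlier T cell batch if you have a vial.
3. Co-culture for your normal period. Dilute the infected-target supernatants around your established value, for example 1:3, 1:10 and 1:30. Titrate the peptide control too, and read uninfected wells neat.
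4. Take readings within the standard curve, correct for dilution, and calculate (infected − uninfected) / (peptide-loaded − uninfected).
5. Compare both that ratio and the absolute release with previous batches. A weak peptide response suggests a problem with the expanded cells. If peptide works but infected targets do not, stain for IE-1 to check the infection before judging the clone.

You do not need an earlier time point, cytokine pretreatment or an additional HLA-C-restricted clone for this routine comparison.

Recognition of infected fibroblasts varies between labs, so let this run's controls confirm that your old range still holds. If you later adopt a clinical-like strain, pilot timing, dose and effectors separately at that point. Results with those strains are mixed, and some designs, including continuous co-culture with engineered T cells, do yield pp65 responses.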